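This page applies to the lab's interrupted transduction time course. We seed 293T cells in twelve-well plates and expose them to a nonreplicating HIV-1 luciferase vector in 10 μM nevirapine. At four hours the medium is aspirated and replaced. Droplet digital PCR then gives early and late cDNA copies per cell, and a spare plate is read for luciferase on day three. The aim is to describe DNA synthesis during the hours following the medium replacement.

Plan for several hours of little or no cDNA increase, especially in late products, and measure the restart before assigning it a time.

1. Include untreated wells and wells kept in drug, and change their medium too. These define normal synthesis and leakage through the block.
2. Harvest at replacement, hourly for six hours and the following day. The final point helps tell postponed synthesis from lost synthesis.
3. Use one untreated reference for all curves. Setting each maximum to 100% makes poor recovery look complete.
4. Compare the recovering slope with the earliest untreated rise. Expect it to be shallower, since stalled particles cannot be counted on to resume together.
5. Repeat with extra rinses, less drug and different pulse lengths. Rescue by rinsing suggests retained drug, while worse recovery after longer pulses suggests particle loss.
6. Do not infer timing from luciferase. By day three, prompt and delayed restarts can look alike.

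The expectation of slow recovery has limited support and no established mechanism, so repeat these checks whenever the cells or protocol change.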